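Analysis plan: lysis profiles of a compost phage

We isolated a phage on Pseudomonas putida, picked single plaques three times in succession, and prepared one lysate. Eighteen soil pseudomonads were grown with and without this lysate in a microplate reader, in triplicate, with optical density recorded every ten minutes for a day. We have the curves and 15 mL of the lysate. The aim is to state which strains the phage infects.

The curves measure the effect of everything in the lysate. Two unrelated phages can persist through three plaque picks, and a culture may collapse if either infects it. Replicate wells cannot reveal this, because all were dosed from one tube. We will therefore establish what that tube contains before assigning any curve to a phage.

1. We will sequence the assayed lysate, assemble de novo, and examine every well-covered contig. Reads spanning doubtful regions will be checked for misassembly. We will also look for mixed bases, since close relatives can merge into one contig.

2. We will measure capsids and tails on many intact particles by electron microscopy, and plot the values before averaging. Tails will be measured in full, so that contracted sheaths do not create a false second group.

3. If two genomes and two particle types appear, we will find each tape measure gene and choose the pairing for which tail A / tail B approximates gene length A / gene length B. This pairing is provisional. We will omit it for tailless particles or tails that differ too little to stand clear of the scatter.

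4. We will plate lysate dilutions on every strain whose growth was suppressed, since falling turbidity alone does not prove replication. Plaques will be identified by genome-specific PCR, with uninfected lawn as the control. Host identities resting only on partial 16S sequences will be confirmed.

5. If the lysate is mixed, we will try to separate its members on different hosts, verify each new stock, and repeat the plate reader runs.

One genome, one particle type and matching plaques throughout will support a single host range, although a rare contaminant could be missed. Until then, figures will describe the activity of a plaque-purified lysate whose purity has not been independently confirmed.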